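An experiment underestimates any input that reaches the sample by a second, uncounted route. The groups meant to have it and lack it then both have it.

In cultured cells, for example, an inhibitor of sphingosine kinase 1 may work only at doses high enough to hit other enzymes. A possible reason is that serum contains the lipid this enzyme makes, so that blocking it deprives the cells of little. Lipid-depleted serum gives a fairer test.

Similarly, a protein made in E. coli may be switched on by phosphorylation before it is purified, probably by the host's enzymes. Deliberate phosphorylation then seems pointless. Its importance emerges when the phosphate is removed, activity falls, and a kinase brings it back.

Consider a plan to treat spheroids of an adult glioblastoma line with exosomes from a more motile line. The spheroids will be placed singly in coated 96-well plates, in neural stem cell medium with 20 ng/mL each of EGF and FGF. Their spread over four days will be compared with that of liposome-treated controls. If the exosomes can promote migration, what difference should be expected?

Here too, the input has another way in, and a control that is already stimulated leaves little room for improvement. The medium's growth factors resemble the serum lipid, an outside supply, while the recipients' own exosomes resemble the host's phosphorylation, an inside one. The difference may thus be small or absent, and active exosomes be dismissed. Paediatric glioma spheroids can give this false negative, possibly through saturation. In an adult line it is a suspicion to be tested.

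The test, which belongs in the first experiment, is to reduce recipient secretion and see whether donor exosomes restore migration. Titrate GW4869 afresh, starting near 10–20 µM, for a non-toxic dose that lowers vesicle release per cell. Without such a dose, the design is uninformative. Run vehicle and inhibitor groups, each with liposomes or with 10 µg/mL exosomal protein every 48 hours. If the cells' own supply hides the effect, the inhibitor should slow migration and donor exosomes should recover part of the loss.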